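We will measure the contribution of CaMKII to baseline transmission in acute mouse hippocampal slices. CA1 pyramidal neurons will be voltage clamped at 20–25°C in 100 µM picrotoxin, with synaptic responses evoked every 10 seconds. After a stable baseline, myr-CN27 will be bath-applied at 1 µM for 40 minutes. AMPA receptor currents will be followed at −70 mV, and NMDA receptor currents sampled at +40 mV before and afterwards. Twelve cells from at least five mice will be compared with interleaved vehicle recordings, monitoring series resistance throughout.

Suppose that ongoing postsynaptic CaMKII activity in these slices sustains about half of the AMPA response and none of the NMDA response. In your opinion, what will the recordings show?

My first question is whether the peptide can reverse ongoing CaMKII action. CN27 derives from the natural inhibitor CaMKIIN and blocks the substrate-binding region, so it inhibits autonomous as well as calcium-stimulated activity. Entry into the slice and subsequent dephosphorylation will be slow at room temperature, but 40 minutes should reveal most of the effect.

I also wonder whether a myristoylated peptide bathing the whole slice could disturb membranes or alter glutamate release. To change my prediction, that would have to contribute a substantial fraction of a 50% depression, which seems unlikely at only 1 µM. The NMDA response provides a useful check, because reduced release or general synaptic damage should lower it too. An off-target action confined to AMPA receptors would escape that check, but I have no particular reason to expect one. The interleaved vehicle recordings and series resistance monitoring cover rundown and deteriorating access.

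I expect the AMPA current at −70 mV to decline gradually over tens of minutes to about half of baseline, or slightly above that if inhibition is still developing. The NMDA current at +40 mV, measured after the AMPA component has decayed, should stay essentially unchanged. The AMPA/NMDA ratio should therefore roughly halve, while vehicle recordings remain near baseline.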